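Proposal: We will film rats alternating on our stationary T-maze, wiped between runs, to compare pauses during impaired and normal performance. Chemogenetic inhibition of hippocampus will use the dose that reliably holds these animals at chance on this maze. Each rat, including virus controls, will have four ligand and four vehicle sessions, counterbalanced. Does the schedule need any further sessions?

Review: Suppressing one circuit in a task with several solutions made me consider whether a backup could preserve performance. That happens with the protein annexin A2, which still gets clipped when either of two proteases is blocked. In alternation, features of the arms probably provide the backup, so partial silencing normally calls for extra, pretrained sessions with the maze rotated between runs.

But masking requires an alternative that actually sustains the score. Your dose holds these same rats at chance on this same apparatus, so nothing is rescuing them. No rotation sessions are needed. Keep the maze stationary and book the eight counterbalanced sessions as proposed.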